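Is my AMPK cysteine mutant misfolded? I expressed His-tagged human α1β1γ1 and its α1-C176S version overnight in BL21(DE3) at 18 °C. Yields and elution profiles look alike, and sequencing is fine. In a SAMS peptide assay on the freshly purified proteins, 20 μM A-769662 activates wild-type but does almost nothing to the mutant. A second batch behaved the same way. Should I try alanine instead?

It is probably folded but missing a phosphate. In bacteria, wild-type autophosphorylates β1-Ser108 to around 60%, which supports A-769662 binding. C176S seems to prevent that, so identical purifications yield differently responsive proteins. Data are sparse, so confirm it with pSer108 and total β1 blots. Then add AMP together with A-769662, which should activate your mutant synergistically. For a fair comparison, either dephosphorylate both proteins or treat both with CaMKK2 and MgATP until pThr172 and pSer108 stop increasing. After CaMKK2, either activator should work alone. Try that before recloning.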